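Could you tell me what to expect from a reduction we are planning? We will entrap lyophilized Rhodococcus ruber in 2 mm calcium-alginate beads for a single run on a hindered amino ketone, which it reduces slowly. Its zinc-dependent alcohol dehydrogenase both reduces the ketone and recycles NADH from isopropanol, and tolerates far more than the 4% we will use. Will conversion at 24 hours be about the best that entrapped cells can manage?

Solvent damage would be most people's first thought, but you are well within your enzyme's tolerance. What I notice is that you would be judging a catalyst from just one of its possible housings. The substance that knits a gel together need not be neutral toward the chemistry inside, so the figure you get belongs to cells and gel jointly. I would expect partial conversion, and it may understate what your bacterium can do.

My reason is that in the yeast Candida parapsilosis, the gelling ion affects catalysis. Fresh zinc-alginate beads can carry slow ketones, amines included, considerably further than calcium beads, and lose their lead only with repeated use. That yeast also has a zinc reductase able to draw on isopropanol. However, the benefit could come from gel permeability as well as from support of the enzyme, and neither has been tested. For Rhodococcus it is only a suspicion, and I can't give you a percentage.

Since you need just one run, try zinc at the outset. Form equal-sized beads from the same suspension in chilled 2% w/v zinc chloride and in 2% calcium chloride. Leave them for 12 hours, then give three washes in 50 mM Tris at pH 7.5. With biomass and ketone concentration matched, follow your own substrate at 2, 4, 8 and 24 hours. If the effect carries over, the zinc curve should climb higher, in which case check enantiomeric excess and use those beads.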